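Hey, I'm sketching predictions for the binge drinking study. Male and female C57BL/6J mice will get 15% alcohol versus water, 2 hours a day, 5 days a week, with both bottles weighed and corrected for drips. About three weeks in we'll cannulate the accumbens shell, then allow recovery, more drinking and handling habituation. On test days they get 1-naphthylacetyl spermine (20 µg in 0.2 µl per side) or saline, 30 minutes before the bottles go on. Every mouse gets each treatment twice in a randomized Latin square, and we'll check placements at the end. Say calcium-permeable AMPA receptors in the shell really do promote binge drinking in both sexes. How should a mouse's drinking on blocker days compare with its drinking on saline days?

If these receptors promote bingeing, blocking them should reduce intake, so I'm asking what else each step does to the mouse. Cannula damage, handling and the small infusion volume are shared with saline days. Bottle drips are corrected, and alcohol's taste and calories are the same under both treatments. Randomized order spreads out any wear from four infusions.

The drug solution is the part saline doesn't match. I get 100 mg/ml, roughly 0.2 M if it is the trihydrochloride, so it is hypertonic and may be acidic. I'd check its pH and that it fully dissolves. Near the tip, a concentrated polyamine could also affect other channels, including NMDA receptors. However, 0.2 µl is diluted and buffered as it spreads, and the osmotic excess should largely dissipate during the 30-minute wait. That somewhat limits claims of receptor selectivity, but gives me little reason to expect the effect to vanish or reverse. Lasting injury would show up as drinking that fails to recover between tests.

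Could sedation or malaise reduce all drinking? It would have to persist well into the two-hour session, and a local shell infusion is an unlikely way to cause that. AMPA blockade in the shell tends, if anything, to release feeding rather than incapacitate an animal. The water bottle offers a partial check, although two-hour water intake is often too low to show a fall. A saccharin session would help if I later wanted to claim alcohol specificity.

I'd predict that a typical mouse drinks less alcohol, in g/kg, averaged over its two blocker days than over its two saline days, in both males and females. I'd expect a partial reduction, little change in water intake and a return to baseline afterwards. Females may start higher, and the size of the drop need not match between sexes.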